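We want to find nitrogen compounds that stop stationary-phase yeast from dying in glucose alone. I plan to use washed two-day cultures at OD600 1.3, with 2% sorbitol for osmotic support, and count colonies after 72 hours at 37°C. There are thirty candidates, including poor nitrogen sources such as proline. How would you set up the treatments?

You will be looking for relief from a lethal stimulus whose strength is yours to choose. When a system is pushed to its limit, even influential components can barely shift the outcome. Biochemists meet this with APC, a protein that speeds the tagging of β-catenin for disposal: it looks feeble until a kinase is slowed enough to leave it something to do.

Your push comes from glucose. Borrow the usual 2% (110 mM) from growth medium and you could reject real protectors. About 10 mM kills just as well, yet allows about three logs of rescue by concentrated proline that disappears at 2%. Excess sugar may cause a more catastrophic death, though that is unproven.

Strains may differ, so titrate yours from 0 to 110 mM, with 2 mM steps up to 10, and screen at the lowest fully killing dose. If you cannot, start at 10 mM (1.8 g/L). Try candidates at about 1, 10 and 110 mM, include glucose-free controls, and compare with a 2% glucose arm before rejecting any.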